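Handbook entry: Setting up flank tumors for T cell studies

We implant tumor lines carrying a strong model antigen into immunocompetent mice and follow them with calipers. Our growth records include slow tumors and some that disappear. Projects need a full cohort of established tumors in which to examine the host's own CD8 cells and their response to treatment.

1. Give 200 µg of depleting anti-CD8 intraperitoneally once, at inoculation. This can establish every graft, whereas larger inocula still face early CD8 attack.
2. Wait about three weeks and confirm recovery in blood. Expect abundant intratumoral CD8 cells bearing exhaustion markers.
3. For immunotherapy, treat undepleted controls too, and stain both groups' tumor-specific CD8 cells for the residency marker CD103. Briefly blocking implantation immunity can prevent cures by radiation plus anti-CTLA4, although starting three weeks after anti-CD8 is untested.
4. Pilot new lines against an isotype control, because the evidence is narrow.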